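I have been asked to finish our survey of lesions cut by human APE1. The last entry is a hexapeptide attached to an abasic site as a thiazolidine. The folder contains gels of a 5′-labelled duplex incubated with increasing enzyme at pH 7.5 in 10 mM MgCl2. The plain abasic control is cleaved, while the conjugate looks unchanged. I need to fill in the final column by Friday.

Gels like these arise when a buffer suited to ordinary abasic sites is reused for an adduct. High magnesium suppresses adduct incision so strongly that micromolar APE1 achieves little, so I cannot write "resistant" yet. I will repeat the assay at 0.1 mM MgCl2 and pH 6.8, beside an enzyme-free tube. Roughly 20 nM should be saturating, and I expect cutting to take tens of minutes, so a weak signal calls for longer incubation. I also need a 3′ label: a fragment running behind the abasic product would show that the peptide stayed attached.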